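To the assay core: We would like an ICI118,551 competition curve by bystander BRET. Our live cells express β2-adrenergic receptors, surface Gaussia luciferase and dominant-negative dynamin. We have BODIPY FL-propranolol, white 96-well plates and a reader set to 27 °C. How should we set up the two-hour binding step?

Your test compound will be in contact with the system that generates the light, and anything that disturbs that system can masquerade as a result. In optogenetics, for example, blue stimulating light can dim a luciferase sensor and mimic signalling, by a mechanism still unproven.

Your vulnerable component may be surface receptor density. At room temperature, dilute ICI118,551 increases BRET, possibly by drawing receptors to the surface, and the fitted IC50 becomes unreliable.

Dominant-negative dynamin won't prevent this, but cold does. Combine 300 nM tracer with the competitor series in HEPES-buffered saline and keep the cells in it on ice for both hours. Add 5 µM native coelenterazine and read the 530/480 nm ratio without washing. Your reader's temperature is fine if you measure promptly.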